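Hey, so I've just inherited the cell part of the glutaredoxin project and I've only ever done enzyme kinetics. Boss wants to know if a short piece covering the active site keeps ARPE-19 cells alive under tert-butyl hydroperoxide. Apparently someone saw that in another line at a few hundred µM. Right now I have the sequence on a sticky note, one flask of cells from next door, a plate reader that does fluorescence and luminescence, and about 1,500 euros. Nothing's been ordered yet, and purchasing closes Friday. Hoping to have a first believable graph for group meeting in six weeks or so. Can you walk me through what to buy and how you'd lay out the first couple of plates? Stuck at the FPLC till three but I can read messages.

Order the peptides first, since synthesis takes three to four weeks. Confirm the sequence and end modifications against the original study.

1. Buy 20 mg each of peptide and a cysteine-to-serine control, 95% pure, acetate salt, acetylated and amidated (roughly €700). Specify both caps and check the certificate, since ends come free by default and uncapped terminal cysteines can be toxic at these doses.
2. Get CellTiter-Glo, white culture plates, tert-butyl hydroperoxide, N-acetylcysteine, DMEM/F12, serum and trypsin (roughly €650). Have next door teach you passaging and freeze backups.
3. For plate one, seed 10,000 cells per well, with PBS around the edge. Next day, titrate 25 to 800 µM peroxide for 24 hours to find half killing.
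4. For plate two, pretreat triplicates for two hours with vehicle, 2 mM N-acetylcysteine or each peptide at 30, 100 and 300 µM, then add that peroxide dose or medium. Judge protection only where peptide alone leaves about 90% viability or more. Repeat twice at identical density.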